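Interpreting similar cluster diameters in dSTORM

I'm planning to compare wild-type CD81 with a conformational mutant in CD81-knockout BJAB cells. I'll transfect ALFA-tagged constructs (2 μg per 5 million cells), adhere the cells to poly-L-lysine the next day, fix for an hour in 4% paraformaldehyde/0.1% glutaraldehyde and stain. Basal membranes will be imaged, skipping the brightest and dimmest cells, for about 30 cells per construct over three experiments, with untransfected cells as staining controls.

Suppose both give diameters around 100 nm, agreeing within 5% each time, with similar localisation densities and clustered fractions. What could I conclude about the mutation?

Agreement within 5% on 100 nm clusters means a difference of about 5 nm or less, repeated in three independent experiments. Similar localisation densities suggest that you are comparing similar amounts of labelled protein at the membrane, and the matching clustered fractions show that a similar share of it is in clusters.

Could tagging and plasmid expression be setting those values? They might shift the absolute numbers from those of endogenous CD81, but both constructs carry the same tag, are delivered the same way and reach similar surface densities. The knockout background also leaves no native CD81 to draw the mutant into normal clusters. To hide a real effect, the tag or expression level would have to override the mutation's influence on both size and clustered fraction. Nothing here points to that, particularly with a small tag and the brightest cells excluded, so the comparison stands.

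With localisation precision typically around 10 to 20 nm, a substantial change in clusters of this size should be visible. Report the difference for each experiment with a confidence interval across the three, so readers can see how large an effect you exclude.

You could conclude that the mutation has no appreciable effect on CD81 cluster diameter or clustered fraction at the basal membrane of these BJAB cells under your conditions. CD81 forms clusters of about 100 nm with or without it.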